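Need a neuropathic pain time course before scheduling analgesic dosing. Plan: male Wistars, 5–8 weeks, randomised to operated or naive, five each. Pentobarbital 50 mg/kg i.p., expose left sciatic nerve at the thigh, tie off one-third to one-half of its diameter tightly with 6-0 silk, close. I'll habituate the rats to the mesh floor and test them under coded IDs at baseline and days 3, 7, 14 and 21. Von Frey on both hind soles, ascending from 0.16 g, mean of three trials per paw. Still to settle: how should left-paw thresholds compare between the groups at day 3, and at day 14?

The operated rats differ from the naive rats in having had anaesthesia, a skin incision and muscle dissection as well as the ligature. Those effects do not cancel in the comparison, so the wound could contribute to a lower threshold. However, it lies in the thigh, well away from the tested sole, and exposing the nerve without tying it generally causes little plantar sensitisation, fading over several days. Pentobarbital will have cleared by day 3. Tightly ligating a third to a half of the nerve, by contrast, usually lowers thresholds severalfold within days and keeps them low for weeks. The wound would have to rival that effect to change the reading. It may add a little at day 3 and should be negligible by day 14. A sham group would measure its share, but is not essential for choosing a dosing window.

Growth and repeated testing can also shift thresholds in rats this young over three weeks. These effects should largely cancel, because the groups are randomised and tested on the same days. The same-day naive left paw is therefore a better reference than baseline alone. The operated rats' right paws are a useful second comparison, although partial ligation can produce some sensitivity on that side too.

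Left-paw thresholds should already be clearly lower in operated than in naive rats at day 3, and should remain much lower at day 14, with a similar or somewhat larger gap. As rough estimates that depend on the filaments and response criterion, naive paws might withdraw at 8 to 15 g throughout, against 2 to 6 g for ligated paws at day 3 and 1 to 4 g at day 14. Dosing around day 14 is a sensible choice for established neuropathic hypersensitivity, with the day 7 and day 21 readings confirming the plateau.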